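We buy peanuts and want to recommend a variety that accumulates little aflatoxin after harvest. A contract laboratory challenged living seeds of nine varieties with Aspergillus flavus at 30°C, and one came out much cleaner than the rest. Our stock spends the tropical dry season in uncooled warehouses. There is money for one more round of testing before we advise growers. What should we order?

Most people would order more replicates at 30°C, but those cannot show whether resistance survives your warehouses. In maize, resistant kernels can become as contaminated as susceptible ones at 35°C, where the fungus still makes plenty of toxin. That evidence is narrow and may not carry over to peanuts, so check directly.

Log temperatures inside your stacks. Have the leading varieties and a susceptible control tested concurrently at 30°C and at your warehouse high, with replication and everything else equal. Favour the variety with the least toxin under its worse condition.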